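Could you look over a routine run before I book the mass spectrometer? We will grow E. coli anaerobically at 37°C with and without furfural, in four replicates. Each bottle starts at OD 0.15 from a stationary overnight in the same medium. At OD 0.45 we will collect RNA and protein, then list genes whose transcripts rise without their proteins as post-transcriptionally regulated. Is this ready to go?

What catches my eye is how soon the measurement follows a quite different way of life. Cells keep some of the state that earlier conditions gave them. Human natural killer cells stimulated until harvest, for instance, can make recipient mice lose weight even after washing, probably because they arrive still activated.

In your bottles, a third of the harvested biomass comes from the overnight. Its mRNA is replaced in minutes, but most of its protein stays. It also happens that untreated fermenting E. coli accumulates acetaldehyde and can induce aldehyde detoxification genes, while a treated overnight can clear its furfural and relax. Your control may therefore start with more of the target proteins, flattening their ratios and putting false entries on your list.

So higher mRNA with unchanged protein could mean that the control inherited the protein. The evidence is circumstantial, but neither matched media nor a list free of classic stationary-phase genes excludes it. Measure the target proteins in both inocula separately, and add a harvest after more dilution, preferably from precultures kept exponential. A twentyfold starting level needs about eight doublings to come within 10% of normal. For the early harvest alone, report transcript induction without a detectable protein difference at 1.6 doublings, with carryover as a plausible cause.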